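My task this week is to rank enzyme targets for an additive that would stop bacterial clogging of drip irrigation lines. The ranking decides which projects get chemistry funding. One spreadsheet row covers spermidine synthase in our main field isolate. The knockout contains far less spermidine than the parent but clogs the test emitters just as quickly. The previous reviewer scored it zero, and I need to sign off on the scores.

Before scoring, I must search this isolate's proteins for every enzyme that could make spermidine. The knockout identifies the main supplier, but a minor copy could govern clogging, and a zero would deny funding to a workable target.

If other copies exist, I'll mark the row unresolved and request a mutant of each, tested for clogging even when spermidine is unchanged. If those all clog, a combined mutant comes next. Only complete coverage justifies zero. Other groups' findings conflict, so I'll check any effect by complementation before raising the rank.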